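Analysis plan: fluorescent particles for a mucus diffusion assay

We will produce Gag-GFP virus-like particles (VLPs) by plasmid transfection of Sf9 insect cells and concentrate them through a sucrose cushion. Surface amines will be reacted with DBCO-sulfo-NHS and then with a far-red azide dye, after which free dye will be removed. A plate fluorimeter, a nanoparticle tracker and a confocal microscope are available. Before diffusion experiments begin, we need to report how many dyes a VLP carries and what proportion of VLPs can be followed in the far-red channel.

The primary analysis will ask whether co-purified extracellular vesicles (EVs) can account for all the bound dye. Vesicles and VLPs from one culture need not be equally reactive. In HEK293 preparations, a vesicle minority can take nearly all the label, leaving only about one VLP in twenty detectable despite an average of hundreds of dyes per particle. That figure rests on one production system, so we will establish our own for Sf9 cells.

1. We will count VLPs by GFP fluorescence tracking and all particles by scattering. The EV fraction is f = 1 − VLPs/total.
2. We will measure mean dyes per particle, M, after subtracting a control lacking DBCO. The ratio M/f is the load each EV would need to explain the entire signal.
3. We will label EVs from mock-transfected Sf9 cells to obtain their dyes per particle, E. Reaction conditions and EV concentration will match those of the mixture. Culture history will also match, because it can change dye uptake substantially.
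4. We will estimate dyes per VLP as (M − fE)/(1 − f), propagating replicate errors in all three inputs. If E agrees with M/f within error, we will report VLP labelling as indistinguishable from zero. This assumes that mock EVs resemble those released alongside VLPs.
5. We will image both colours and count GFP-only, dye-only and double-positive objects, treating peaks more than one particle diameter apart, about 200 nm, as separate. The labelled VLP fraction is double positives divided by all GFP-positive objects.
6. We will compare the dye-only share of imaged objects with f. Agreement would suggest that almost every EV is labelled, though only indirectly, since unlabelled EVs are invisible.

We will also compare dye brightness between populations, because VLPs scored negative by confocal imaging could still hold tens of dyes. If both the calculation and the images assign the label to EVs, the diffusion assay will follow VLPs through their genetically encoded tag.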